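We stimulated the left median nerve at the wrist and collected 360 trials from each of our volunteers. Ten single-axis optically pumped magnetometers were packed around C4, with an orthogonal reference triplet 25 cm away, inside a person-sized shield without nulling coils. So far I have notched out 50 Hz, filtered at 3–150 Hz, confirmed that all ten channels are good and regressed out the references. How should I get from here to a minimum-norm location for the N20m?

Before inverting, try projecting out the uniform field with first-order homogeneous field correction (HFC). Distant references can miss substantial interference at the scalp, which can shift the apparent N20m away from its generator.

Arrange your unit sensor orientations as a 10 × 3 matrix N and calculate M = I − N pinv(N). Multiply the data by M and use ML in place of your lead field L. Then epoch, estimate the covariance and invert at rank seven.

Be prepared for a sensor peak roughly half as tall. Source amplitudes should change much less because ML models the loss, and the signal-to-noise ratio (SNR) may well improve.

To find out, process the same trials without HFC too. At sensor and source levels, take SNR = |peak mean − baseline mean| / baseline standard deviation, using 3 ms around the N20m and a baseline from −200 to −100 ms. Keep HFC if SNR increases across volunteers and the maximum sits in well-sensed cortex near the central sulcus. Experience across systems is thin, so confirm the choice on held-out trials.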